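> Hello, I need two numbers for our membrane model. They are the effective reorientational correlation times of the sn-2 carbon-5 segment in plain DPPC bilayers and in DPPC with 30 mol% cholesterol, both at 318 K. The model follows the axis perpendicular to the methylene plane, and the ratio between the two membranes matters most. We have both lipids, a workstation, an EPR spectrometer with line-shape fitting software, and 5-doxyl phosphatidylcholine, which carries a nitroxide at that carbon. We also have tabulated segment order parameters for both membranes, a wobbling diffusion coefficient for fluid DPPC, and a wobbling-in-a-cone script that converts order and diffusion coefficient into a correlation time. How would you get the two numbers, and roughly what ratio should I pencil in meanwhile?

The EPR route looks tempting, since the nitroxide sits at the right carbon and its principal axis points roughly along the one you follow. But the doxyl group replaces that methylene's hydrogens with a bulky, polar ring. It hinders the neighbouring bond rotations and must push other molecules aside to turn. A line-shape fit would give the ring's motion, typically over nanoseconds, while much of the native segment's relaxation is far faster. Could the error cancel in the ratio? I would not count on it, because packing against rigid cholesterol should affect a bulky ring differently from a methylene. Diluting the probe does not help, as every reporting molecule still carries the ring.

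The cone script avoids the label, so let me try that. With typical axis order parameters of about 0.4 and 0.75, the cone narrows from roughly 58 to 35 degrees. At a fixed diffusion coefficient, the time then falls to about 0.4 of its original value, simply because there is less angle to explore. However, your coefficient describes only plain DPPC. Reusing it assumes that cholesterol leaves the rate unchanged, which is much of what you want to find out, and equilibrium order parameters cannot supply that rate.

That leaves the workstation, and I would use it for all-atom simulations of both unlabelled bilayers at 318 K, running several hundred nanoseconds each. Calculate the second-rank autocorrelation of the normal to the carbon-5 methylene plane, subtract its long-time plateau, normalise and integrate, saving frames often enough to catch the picosecond decay. Check both runs against your tabulated order parameters, especially because plain DPPC is only about four degrees above its melting transition and might wrongly gel. Agreement would support the structure, though the times would remain force-field estimates.

Meanwhile, confinement shortens the time and added friction lengthens it, so I expect substantial cancellation, though results on this differ between laboratories. Pencil in a cholesterol-to-plain ratio of about one. That is a tentative judgement, and anything from a half to two would not surprise me.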